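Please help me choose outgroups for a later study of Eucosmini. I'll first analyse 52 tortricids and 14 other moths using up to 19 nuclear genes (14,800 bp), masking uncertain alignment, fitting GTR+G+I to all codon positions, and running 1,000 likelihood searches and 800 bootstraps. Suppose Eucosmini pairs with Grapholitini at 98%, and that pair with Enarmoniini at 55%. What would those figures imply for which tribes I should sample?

If I imagine choosing the wrong outgroups despite thorough searches and good bootstrap values, the likeliest hidden cause is a bias shared by every replicate. GTR+G+I assumes the same base composition across the tree, while synonymous sites can drift in composition among lineages. Unrelated tribes with similar third positions could attract each other, and resampling would reproduce the error.

How likely is that here? To create the 98% pairing, the bias would need to outweigh the historical signal across many genes and thousands of sites. Compositional attraction is most troublesome for deep divergences and short internal branches. These tribes are fairly close relatives within Olethreutinae, where synonymous changes should still carry useful history, and nothing given suggests unusual composition. I consider a false pairing unlikely, although a modest bias could easily shift the 55% node. Reanalysing with synonymous differences removed would be a cheap check, in which a strongly supported alternative would worry me more than a simple drop in support.

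The other route to failure is that a few exemplars may not represent the tribal boundaries, so a supposed outgroup later falls inside Eucosmini. That is plausible for an individual misclassified genus, but sampling several genera per tribe makes it unlikely to spoil the root.

I would take Grapholitini as the well-supported sister group and sample it most heavily, using several divergent genera such as Cydia, Grapholita and Dichrorampha. The 55% value makes Enarmoniini only a tentative next relative, and is not evidence against that relationship. I would include a couple of its members, such as Ancylis and Enarmonia, along with Olethreutini and ideally another olethreutine lineage such as Bactra, so that the design does not depend on that weak node. One or two Tortricinae could anchor the root, and the distant non-tortricid moths would add little.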